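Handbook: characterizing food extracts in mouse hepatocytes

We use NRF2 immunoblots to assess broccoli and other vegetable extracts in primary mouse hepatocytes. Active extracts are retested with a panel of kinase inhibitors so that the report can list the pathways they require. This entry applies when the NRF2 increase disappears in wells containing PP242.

1. Withhold the label "mTOR-dependent," which NRF2's brief lifetime cannot justify. In HEK293T cells, PP242 can block induction, probably off-target, when Torin1, rapamycin and starvation do not.
2. Test all four against vehicle, with and without extract, because that limited evidence varies among labs and hepatocytes may differ.
3. Equalize phospho-S6K and phospho-4E-BP1 suppression between PP242 and Torin1, so that unequal inhibition cannot explain disagreement.
4. Compare loading-normalized NRF2 increases. If only PP242 blocks them, record "probably off-target." If Torin1 agrees, confirm genetically before assigning a mechanism.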